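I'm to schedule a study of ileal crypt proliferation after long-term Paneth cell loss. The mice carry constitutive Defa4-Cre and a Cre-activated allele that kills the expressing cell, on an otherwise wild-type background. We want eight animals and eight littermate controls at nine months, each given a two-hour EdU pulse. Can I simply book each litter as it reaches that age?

One marker will be deciding which cells are affected for a long time, and specificity seen early needn't last. When this driver deletes Atoh1, older mice lose secretory cells broadly in the small intestine, though not the colon. Without validation at the age of use, I'd be crediting Paneth cells with the lot.

That failure of specification, however, needs cells lacking Atoh1, possibly persisting as mutant crypts. My mice have intact Atoh1, and a stray recombined stem cell should simply die. The ingredient is missing, so I needn't add cohorts to locate such a transition. I'll book each litter at nine months, pulse both genotypes at the same hour, and confirm ablation with the routine lysozyme stain, counting MUC2 and chromogranin A cells in adjacent sections because this model's specificity also needs checking at the age of use.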